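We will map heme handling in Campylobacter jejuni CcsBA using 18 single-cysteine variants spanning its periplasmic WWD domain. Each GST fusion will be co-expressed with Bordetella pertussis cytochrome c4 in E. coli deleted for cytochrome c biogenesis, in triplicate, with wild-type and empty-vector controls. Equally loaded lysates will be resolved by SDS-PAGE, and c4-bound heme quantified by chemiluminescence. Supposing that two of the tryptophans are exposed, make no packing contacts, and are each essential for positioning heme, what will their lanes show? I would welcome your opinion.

Cysteine scanning works best on proteins whose surface side chains can be replaced without disturbing the fold. CcsBA is a large membrane enzyme, so a substitution could cause degradation that masquerades as a specific functional defect. However, that would have to remove most of the active enzyme, and exposed tryptophans with no packing contacts are unlikely to contribute so much stability. An anti-GST blot can confirm comparable accumulation, allowing for any cleavage also seen in wild type.

The method also assumes that the new thiol is a bystander. Here it sits beside heme, whose vinyl groups can form thioether bonds with a suitably placed cysteine. Some heme could therefore become attached to CcsBA itself. Such an adduct would migrate with the fusion or its WWD-containing fragment, well above c4, and might be too faint to see in lysates. It would not restore the missing positioning function.

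The stain, in turn, relies on heme remaining attached during SDS-PAGE, as it does in c-type cytochromes. Cytochrome c4 has exactly this property, with two covalently bound hemes. Because the host lacks its own maturation system, heme in that band reports the activity of the introduced CcsBA. Neither tryptophan can cover for the other if each is essential.

Both lanes should therefore show little or no heme signal at the c4 position, roughly 24 kDa, resembling the empty vector, while wild type gives a clear band. The variant enzymes should still be present, although unmatured c4 may be degraded. This is the expected result of losing heme positioning, though the lanes alone would establish only that the residues are needed for cytochrome c synthesis, without identifying the failed step.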